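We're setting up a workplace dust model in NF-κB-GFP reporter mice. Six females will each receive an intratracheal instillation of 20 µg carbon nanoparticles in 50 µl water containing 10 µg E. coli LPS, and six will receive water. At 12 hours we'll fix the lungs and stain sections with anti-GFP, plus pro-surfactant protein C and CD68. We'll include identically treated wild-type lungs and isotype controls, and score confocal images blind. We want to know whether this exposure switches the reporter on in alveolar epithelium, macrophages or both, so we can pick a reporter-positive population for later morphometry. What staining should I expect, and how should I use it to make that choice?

We start with the LPS, since 10 µg is a strong stimulus for a mouse lung. Alveolar macrophages respond directly through TLR4, and their TNF and IL-1 activate NF-κB in neighbouring epithelium within hours. Twelve hours allows GFP to accumulate in both, although it records recent as well as ongoing activity.

That assumes the LPS remains available after mixing. At a guessed few hundred square metres per gram, our carbon offers tens of square centimetres of surface, enough to bind a substantial share. If it carried that LPS into macrophages, could the epithelium stay dark? Even 90% binding would leave 1 µg free, still an inflammatory dose, and epithelial activation by cytokines needs no direct LPS contact. Any shift would also be a true feature of the exposure. Since we are asking about the mixture, we do not need separate carbon and LPS groups.

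Could we misread the images? Macrophages autofluoresce and bind antibodies, especially when inflamed, but the treated wild-type lungs and isotypes cover that, while the water group gives us basal reporter activity. Carbon may obscure fluorescence locally, but 20 µg across roughly a million macrophages averages only about a percent of cell volume, so most should retain readable cytoplasm. Confocal sectioning lets us separate a macrophage from the type II cell beneath it.

We should therefore expect patchy GFP induction in both CD68-positive cells, which may include recruited monocytes, and pro-SP-C-positive type II cells, with some GFP in double-negative cells such as neutrophils. The risk of a misleading choice is low, so we go ahead as planned and take the population whose GFP-positive fraction rises most consistently above water controls across mice. If both do, we choose whichever suits the morphometry.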